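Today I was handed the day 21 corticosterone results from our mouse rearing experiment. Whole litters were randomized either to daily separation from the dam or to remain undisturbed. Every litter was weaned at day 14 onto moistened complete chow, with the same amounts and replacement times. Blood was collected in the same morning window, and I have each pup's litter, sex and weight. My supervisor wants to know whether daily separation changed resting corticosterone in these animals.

Corticosterone in early-weaned mice can depend on what they have been eating as well as on how they were reared. A recovery gel that is low in protein and lacks vitamins can hold back growth and raise the hormone, whereas moistened chow tends to leave both near normal. I would worry about that if separated pups had eaten gel while controls stayed with the dam, or if I were borrowing an expected effect from gel-fed animals.

Neither applies here. Both of my groups were weaned on the same day onto the same complete food, so the diet supplied cannot account for a difference between them. I can go ahead with the usual comparison.

I will average corticosterone within each litter, check the spread, and compare the groups with Welch's t-test, reporting the difference and its 95% confidence interval. I will also show the sexes separately. A clear difference can be read as an effect of daily separation in early-weaned pups. If there is little difference, I will report that with its interval, without concluding that the procedure failed.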